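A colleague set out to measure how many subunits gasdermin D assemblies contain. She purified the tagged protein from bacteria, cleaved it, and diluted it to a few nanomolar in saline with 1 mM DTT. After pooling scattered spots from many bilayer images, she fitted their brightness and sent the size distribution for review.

Adding DTT and fitting whatever appears is routine, but millimolar reductant can keep nanomolar gasdermin D from staying on membranes. Failed assemblies may simply vanish from her histogram.

She should leave out DTT, including stock carryover, without substituting TCEP or mercaptoethanol. Since experience differs between laboratories, she should count spots per area with and without it, and interpret sizes only afterward. Bacterial expression also permits S-acylation, so she should test her cysteines before protecting them: block free thiols, then capture and blot with and without hydroxylamine treatment.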